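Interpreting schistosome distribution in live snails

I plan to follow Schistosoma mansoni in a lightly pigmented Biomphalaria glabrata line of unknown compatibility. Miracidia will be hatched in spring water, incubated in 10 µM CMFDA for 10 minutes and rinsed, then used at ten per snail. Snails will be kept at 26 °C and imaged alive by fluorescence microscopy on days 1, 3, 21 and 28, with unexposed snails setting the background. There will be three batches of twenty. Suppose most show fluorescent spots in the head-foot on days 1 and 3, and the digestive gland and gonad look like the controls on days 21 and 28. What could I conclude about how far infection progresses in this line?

The thing to follow here is the dye. Each miracidium receives one fixed dose of CMFDA and never makes more. Some leaves with the ciliated plates shed at transformation, and the rest stays in the mother sporocyst near the entry site, declining through turnover and export. Germinal cells then divide repeatedly to make daughter sporocysts, which migrate to the digestive gland and gonad at roughly two to three weeks. They carry almost none of the original label, and their cercariae carry still less. You would be seeking that trace through shell and autofluorescent tissue, so even a heavily infected snail should look like the controls.

The early spots are more informative, but dye can also persist briefly in encapsulated larvae or debris, so they don't establish survival.

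You could conclude that larvae penetrated most snails and that labelled material remained in the head-foot through day 3. The late images cannot distinguish early killing from a fully productive infection, so they are no evidence of resistance. To find out, dissect or section some snails on days 21 and 28 for daughter sporocysts, and test the rest for cercarial shedding weekly from weeks four to seven, alongside a known susceptible line.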